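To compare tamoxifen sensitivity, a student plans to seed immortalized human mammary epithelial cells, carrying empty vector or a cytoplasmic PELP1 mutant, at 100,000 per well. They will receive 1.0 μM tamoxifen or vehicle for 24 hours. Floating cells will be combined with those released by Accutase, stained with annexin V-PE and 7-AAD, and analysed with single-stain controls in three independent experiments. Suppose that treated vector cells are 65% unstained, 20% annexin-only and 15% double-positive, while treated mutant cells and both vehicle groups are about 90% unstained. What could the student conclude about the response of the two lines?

Let's put the totals on the board first. We have 35% annexin-positive cells in the treated vector group, against about 10% stained cells in each of the other three groups. That is roughly 25 percentage points of extra death with tamoxifen in the vector line, and essentially none in the mutant. The matching vehicle values tell us that the lines start with similar viability.

Could a single reading at 24 hours have missed early apoptosis? Apoptotic cells eventually become permeable, and once double-positive they look like necrotic cells. For that to obscure our interpretation, most of the dying cells would need to have passed that point already. Here we still have 20% annexin-only against 15% double-positive, so we have clearly caught the early stage. We cannot assign a route of death to every double-positive cell, but they count as dead either way.

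We might also ask whether harvesting created the difference. Detachment can damage membranes, and discarding floating cells can hide death. But Accutase is gentle, the floaters are included, and both vehicle groups remain about 90% unstained. Handling would have to injure only the treated vector cells, and by a large amount, which is unlikely. The single-stain controls also let us correct PE spillover into the 7-AAD channel.

So we can conclude that 1.0 μM tamoxifen causes cell death with a pattern consistent with apoptosis in the vector cells, and that cells expressing the cytoplasmic PELP1 mutant are protected at this dose and time. The student should report viability falling from about 90% to 65% in the vector line while staying near 90% in the mutant, with both stained fractions shown. A dose series or longer exposure would tell us how far that protection extends, but the comparison stands as it is.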